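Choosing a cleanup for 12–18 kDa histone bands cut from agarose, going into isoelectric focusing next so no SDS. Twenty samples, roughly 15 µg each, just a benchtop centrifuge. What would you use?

I'd use freeze-and-squeeze extraction in dilute acid, followed by TCA precipitation. Histones are very acid soluble, the precipitation removes salts that spoil focusing, and twenty samples fit in one rotor.

Trim the unfixed slices closely, freeze them, then thaw and crush them in two to three volumes of cold 0.2 M sulfuric acid. Mix for one to two hours in the cold and spin through 0.45 µm cellulose acetate filters at about 10,000 g for five minutes. Extract once more and pool in low-binding tubes. Don't heat the slices, as hot acid breaks down both agarose and protein.

Add TCA to 25–33% and leave on ice for at least an hour, or overnight for dilute samples. Spin at top speed for 20 minutes, cold if possible, and wash twice with ice-cold acetone. Point the hinges outwards, because 15 µg may form only an invisible film up the tube wall. Air-dry briefly and dissolve in 7 M urea, 2 M thiourea and 2–4% CHAPS with your ampholytes, rinsing that wall well. Keep it below 30 °C, since carbamylation creates false charge variants.

If the gel contained SDS, acid can precipitate the histones inside the slice, so extract in 8 M urea with 2% CHAPS instead, then precipitate and wash thoroughly with acetone. If pellets won't redissolve, exchange the extract into focusing buffer using 3 kDa centrifugal filters, accepting slower spins and some membrane loss. Try one spare band first, checking recovery against its input on a gel.

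DNA silica columns are another option, though such basic proteins may elute less well, so test these too. Melt slices in 5 M NaI and 1 M NaCl (final), just below pH 5 to help small proteins bind. Add 1% DTT before heating, or much of the protein can stay on the column. Bind, rinse with absolute ethanol and elute in 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT at pH 8.5.

Check your focusing range too. Core histones have pIs of roughly 10–11.5 and will pile up at the cathode of a pH 3–10 strip. Use the most basic gradient available with anodic cup loading, or NEPHGE. If you want to separate acetylated forms or variants, acid-urea or Triton-acid-urea gels usually work better, and the same pellets suit both.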